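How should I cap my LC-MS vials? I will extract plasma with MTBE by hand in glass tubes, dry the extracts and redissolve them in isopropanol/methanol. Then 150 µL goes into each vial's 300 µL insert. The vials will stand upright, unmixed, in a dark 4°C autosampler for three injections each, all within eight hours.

Lipid oxidation is the usual concern, but a few hours in the cold and dark give it little opportunity.

Repeated piercing does raise the question of what lies behind a cap's inert face. For that material to leach heavily, the face must break and solvent must wash the break. Both happen when pierced vials are vortexed with MTBE, which pulls polysiloxanes from the silicone and makes plain PTFE discs the better choice.

Your liquid stays well below the cap, and your MTBE step takes place elsewhere, so the washing never happens. Use ordinary PTFE/silicone septa, with the PTFE facing the sample, and your normal injection needle. They will reseal between injections and limit evaporation. Run the sequence with your customary blanks and quality controls.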